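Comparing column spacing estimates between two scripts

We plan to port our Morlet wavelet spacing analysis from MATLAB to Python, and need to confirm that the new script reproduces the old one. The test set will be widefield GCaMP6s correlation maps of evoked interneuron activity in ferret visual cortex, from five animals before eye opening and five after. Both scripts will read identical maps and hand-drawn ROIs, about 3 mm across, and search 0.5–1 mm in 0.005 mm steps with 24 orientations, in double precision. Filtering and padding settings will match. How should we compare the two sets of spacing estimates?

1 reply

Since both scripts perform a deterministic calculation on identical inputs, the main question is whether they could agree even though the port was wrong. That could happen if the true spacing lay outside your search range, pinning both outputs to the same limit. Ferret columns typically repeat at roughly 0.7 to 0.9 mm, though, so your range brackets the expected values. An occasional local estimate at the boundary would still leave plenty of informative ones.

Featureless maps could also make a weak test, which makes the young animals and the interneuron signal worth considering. I can't assume that their evoked maps contain columns, and a wavelet search picks a best wavelength regardless. On a nearly uniform map, the ROI's edges could supply a plausible value. If you were interpreting these spacings or comparing ages, you would need to run a uniform map through each ROI and see whether the real estimates differed from it. Here, though, you claim only that two programs give the same answer from the same input. A faithful port must reproduce an edge-driven value too, and the older animals should supply patterned maps to exercise the code, so the test set can stay as it is.

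Subtract the MATLAB estimates from the Python ones for every map and pixel, before averaging, and report the fraction that match and the largest absolute difference. Set the tolerance beforehand. Double-precision rounding should change the winning wavelength only when two candidates score almost identically, so require the same grid value, allowing one 0.005 mm step at such ties. Trace any other mismatch, and accept the port if none remains.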